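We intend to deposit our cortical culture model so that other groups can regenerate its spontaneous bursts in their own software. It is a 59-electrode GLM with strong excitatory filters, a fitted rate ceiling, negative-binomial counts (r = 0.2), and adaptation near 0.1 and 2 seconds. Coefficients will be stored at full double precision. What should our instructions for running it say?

Rounded weights are the familiar hazard, but full precision takes care of that.

Your readers, however, will each supply their own randomness to a self-driven system. When such a system is pressed against its upper bound, its way back down can depend on a few unusually low outputs in succession. Two implementations with the same equation for the mean can then stay active for different times.

Many readers will assume that a spiking GLM is Poisson. They will get far fewer zeros within bursts, and may decide that your model exaggerates burst length.

Tell them that the count distribution is part of the model, and that its overdispersion probably ends bursts more than it initiates them. Warn that Poisson with your coefficients should yield frequent, lengthened bursts, whereas re-estimating them under Poisson should yield very few. Then spell out the update: compute the mean λ, draw g from Gamma(shape 0.2, scale 5) afresh for every electrode and bin, sample Poisson(gλ), and feed that count back. Since the size of the discrepancy isn't established, simulate both samplers yourselves and deposit their duration and interval distributions.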